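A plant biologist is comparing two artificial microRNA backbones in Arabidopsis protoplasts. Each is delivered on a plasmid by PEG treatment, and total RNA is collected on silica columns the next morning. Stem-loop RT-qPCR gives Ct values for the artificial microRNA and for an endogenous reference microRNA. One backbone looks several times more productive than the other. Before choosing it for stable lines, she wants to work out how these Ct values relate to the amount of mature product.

Start from what enters the tube. The column recovers some plasmid along with the RNA, and the assay can respond to precursor-encoding DNA, even with a hydrolysis probe. Let M be the signal from mature microRNA and D the signal from DNA, both relative to the reference. Assuming doubling at each cycle, and defining ΔCt = Ct(target) − Ct(reference):

2^(−ΔCt mock) = M + D.

Omitting reverse transcriptase might seem to isolate D. However, most of D also requires that enzyme, probably because it copies DNA. Both terms collapse, and a blank well says little about either.

DNase instead removes D while preserving M:

2^(−ΔCt treated) = M.

Provided the reference is unaffected, division gives:

Fold inflation = (M + D)/M ≈ 2^(ΔCt treated − ΔCt mock).

So split each preparation, incubate one hour at 37°C with or without DNase I, inactivate for 10 minutes at 75°C, and reverse transcribe 10 ng of each. Rank the backbones on treated values, because D may differ between them. Evidence covers few assays, so process pure plasmid both ways to confirm that it gives signal and that digestion removes it.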